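"Hydrogen blocks fusion, so shed as much as possible" is the wrong message to take from simulations of graphene ribbons forming inside nanotubes. Mildly weakened carbon–hydrogen bonds do help. But hydrogen also caps the edges, and with too little the carbon curls up. I note that a change can be beneficial only within a window.

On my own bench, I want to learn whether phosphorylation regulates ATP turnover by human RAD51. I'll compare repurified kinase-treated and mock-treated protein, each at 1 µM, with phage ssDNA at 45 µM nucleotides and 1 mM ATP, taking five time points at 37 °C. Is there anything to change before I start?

I've picked an extreme setting to make one step go to completion, which is how a window gets missed: that step succeeds while the final output suffers. Adding DNA to bind every protomer resembles weakening bonds to fuse every molecule, with turnover as my ribbon yield. At 45 nucleotides per protomer, my mock-treated rate will be low, and I could overlook real inhibition by phosphorylation.

Unlike the curling, RAD51's slowdown has no established explanation. Still, its activity does fall beyond an ssDNA optimum, enough to disguise an almost twofold difference. I'll drop to 3 µM nucleotides, three per protomer, and add points at 0, 1, 2, 4, 6, 10 and 30 µM for both preparations. I'll compare peak heights for turnover, and if phosphorylation shifts the peak to more DNA, I'll remeasure the protein concentrations and test for weakened binding.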